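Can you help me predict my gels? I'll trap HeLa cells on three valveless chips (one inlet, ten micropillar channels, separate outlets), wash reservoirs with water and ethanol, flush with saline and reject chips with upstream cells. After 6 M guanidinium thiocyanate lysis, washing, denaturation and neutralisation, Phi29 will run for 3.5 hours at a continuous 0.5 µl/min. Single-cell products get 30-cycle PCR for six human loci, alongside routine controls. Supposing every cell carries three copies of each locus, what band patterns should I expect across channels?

My first question is whether a band must come from that channel's cell, since all ten share an inlet. A stray upstream cell could supply a competing genome, but the reservoir washes and chip rejection address that. Continuous flow towards separate outlets opposes exchange between channels, and long DNA diffuses far too slowly to travel back against it. Trace reagent DNA would need to approach a genome's worth per channel to produce most of six specific loci, which is unlikely and would show in the blanks.

Next I consider dropout. Phi29 amplifies single genomes unevenly, but a band needs only one of the three copies to amplify well. If each independently failed an illustrative 30–50% of the time, I'd lose roughly 3–13% of bands, and somewhat more where a difficult sequence affects all copies together.

So I'd expect single-cell channels to show most or all six bands at their predicted sizes, commonly five or six and sometimes fewer, with the gaps varying between cells. Empty channels and no-template controls should lack those bands, while bulk HeLa DNA should give all six. I'd read scattered gaps as amplification dropout, and wouldn't infer copy number from brightness after 30 cycles.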